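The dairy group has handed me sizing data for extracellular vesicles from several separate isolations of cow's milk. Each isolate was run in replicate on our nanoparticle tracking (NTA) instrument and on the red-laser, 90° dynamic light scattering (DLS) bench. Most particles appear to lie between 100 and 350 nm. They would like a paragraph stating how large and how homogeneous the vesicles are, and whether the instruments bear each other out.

My first instinct is to multiply the NTA counts by the shell intensity factor, d⁴[sin(qd/2)/(qd/2)]², for diameter d and scattering vector q. With extruded liposomes, however, that tends to leave the relative variance about 40% beneath the DLS polydispersity index (PDI) while doing little for the means. I could end up calling a mixed isolate homogeneous.

My starting point will be the native number distribution, fitted by iterative maximum likelihood. I will initialise it uniformly and halt when chi-squared on the mean squared displacement histogram changes by under 1%. Its normalised counts pᵢ give m = Σpᵢdᵢ, to check against the cumulant diameter, and RV = Σpᵢ(dᵢ − m)²/m², to check against the PDI.

Milk vesicles carry protein and cargo, and I cannot assume that the liposome behaviour transfers. Before choosing, I will therefore calculate both weightings for every isolate and see which follows DLS. Large mismatches will send me to bead controls and an aggregate check. My paragraph will label each weighting, and no claim of homogeneity will rest on a converted width alone.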